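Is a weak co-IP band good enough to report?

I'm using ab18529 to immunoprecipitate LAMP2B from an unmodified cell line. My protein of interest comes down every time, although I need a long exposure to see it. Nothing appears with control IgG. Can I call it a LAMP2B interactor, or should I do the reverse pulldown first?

**Best answer:** Probe your eluate specifically for LAMP2A first. That antibody can precipitate substantial LAMP2A, so weak bands may be its partners, which include CD63 and Alix. A reverse pulldown detected with ab18529 could simply repeat the mistake. The evidence is thin, coming from one human line, so see what your lot does.

If LAMP2A turns up, redo the IP in cells lacking only LAMP2A (target exon 9A), with LAMP2B and your protein still in the input. Call it a LAMP2B interactor only if the band stays there and goes away without LAMP2B.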